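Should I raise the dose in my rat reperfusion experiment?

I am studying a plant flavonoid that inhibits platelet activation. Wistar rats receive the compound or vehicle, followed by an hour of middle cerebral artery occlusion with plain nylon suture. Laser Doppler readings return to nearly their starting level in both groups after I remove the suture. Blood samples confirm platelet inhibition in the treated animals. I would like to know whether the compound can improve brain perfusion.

A higher dose cannot restore flow that has already returned. Plain nylon acts mainly as a removable plug, so you need an obstruction that involves platelets. In mice, the recipe is to heat-blunt the suture, dip it repeatedly in fibrillar collagen at 1 mg/ml, and air-dry it to leave about 5 µg. This can reduce unaided recovery from over four fifths of baseline to around a third. Support is limited even in mice, and rats may need another load. Pilot coated and plain sutures of equal diameter in vehicle-treated rats, then retest your current dose once low flow persists.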